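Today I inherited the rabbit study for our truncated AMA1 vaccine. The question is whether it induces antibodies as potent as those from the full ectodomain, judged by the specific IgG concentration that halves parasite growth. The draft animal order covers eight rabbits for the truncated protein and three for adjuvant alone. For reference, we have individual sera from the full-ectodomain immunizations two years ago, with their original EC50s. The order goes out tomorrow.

The order is missing a group, because I need fresh full-ectodomain rabbits too. Even with an identical vaccine, another cohort can yield antibody two or three times more or less potent per microgram. Thawing the old sera and measuring them again would preserve that difference. The evidence is narrow, but nobody has shown that matching breed and schedule prevents it.

I will randomize one delivery among all three groups, repeat the original full-ectodomain regimen, and keep the facility, dosing period and time to bleed the same. For numbers, I will take the between-rabbit standard deviation of log EC50, s, and choose n per group so that t × s × √(2/n), with Student's critical t, falls well below the log of our equivalence margin.

My answer will be the geometric mean EC50 ratio of the concurrent groups, with its confidence interval.

The old sera get two jobs. Comparing them with their recorded values checks drift and storage. If that passes, comparing them with the fresh full-ectodomain group checks for a cohort or lot effect.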